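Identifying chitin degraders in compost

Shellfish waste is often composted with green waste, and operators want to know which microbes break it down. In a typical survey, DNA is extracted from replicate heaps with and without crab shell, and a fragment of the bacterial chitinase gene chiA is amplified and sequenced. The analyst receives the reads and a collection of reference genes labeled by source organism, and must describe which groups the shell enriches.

Chitinase genes have been duplicated and exchanged, so close relatives can occur in distant organisms. Training on ordinary lineages splits a classifier's votes and can leave many OTUs named only Bacteria.

Instead, define supported clades on a protein tree and attach each reference's clade to all its ranks, as in `Clade2_Bacteria;Clade2_Actinomycetota;` and onward. Votes then converge on the clade even when the host remains uncertain. Report both the clade and the deepest supported taxon, testing accuracy with withheld references.

Form OTUs with OptiClust, because greedy clustering can lump distinct variants and conceal enrichment.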